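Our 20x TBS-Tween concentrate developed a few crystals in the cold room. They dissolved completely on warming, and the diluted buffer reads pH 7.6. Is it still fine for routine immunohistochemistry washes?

Yes, it's fine to use. A 20x stock contains around 3 M sodium chloride plus a good deal of Tris, so a few crystals in the cold are common. Since they dissolved completely, the concentration is back where it started, and pH 7.6 is right for immunohistochemistry washes. Cooling and gentle warming won't have harmed the Tween.

Invert the bottle several times before measuring any out, because redissolved salt can sit as a dense layer at the bottom and the detergent can separate a little in strong salt. Then dilute as usual, with 50 ml of concentrate and 950 ml of deionised water per litre. Adding the concentrate to the water keeps the foam down. The only batch I'd remake is one poured while crystals were still in the bottle, as it could be slightly weak even with a normal pH.

To stop it recurring, keep the concentrate tightly capped at room temperature if the label allows. If it has to stay cold, split the warm, well-mixed stock into 50 ml tubes so that each makes a litre. You can then rinse a whole tube into the water, crystals included, and stir until clear. Otherwise, standing the bottle in a 37°C bath until the crystals disappear works well. Avoid making it hot, since Tween can turn cloudy in warm, concentrated salt, although that clears with cooling and mixing.

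If you check the pH of later batches, do so at room temperature. Tris rises by about 0.03 pH units for each degree of cooling, so the same buffer can read around 8.1 straight from the cold room and needs no adjustment.

The diluted buffer is generally good for about a week on the bench. Make it fresh in a rinsed bottle rather than topping up, and replace it if it turns cloudy. Today's batch can go straight onto your slides with the usual run controls.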